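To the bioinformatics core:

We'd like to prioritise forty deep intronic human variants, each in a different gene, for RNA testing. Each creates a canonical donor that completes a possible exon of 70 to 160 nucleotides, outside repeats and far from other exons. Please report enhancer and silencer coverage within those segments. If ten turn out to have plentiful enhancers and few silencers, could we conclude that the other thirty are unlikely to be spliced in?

No, that wouldn't justify dropping them. Your comparison treats forty objects from forty environments as though they shared a zero point. Wherever that is done, an unremarkable part of a favourable environment can outscore something that sharply departs from an unfavourable one.

Your ten might just lie in introns that are enhancer-rich and silencer-poor throughout. Among the thirty, a segment with middling silencer coverage could be surrounded by far more, which is the pattern real exons tend to show. You would pass over a promising variant.

We suggest reporting how each segment differs from its own flanking introns. This distinguishes exons from pseudo-exons better than internal density does, particularly for silencers. We'll remove 3 nucleotides from both segment ends and sample 100 intronic nucleotides on each side, beyond the 20 preceding it and the 6 following it. For each motif list we'll return (De − Di) / max(De, Di), where De and Di are the covered fractions of segment and pooled flanks.

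The evidence comes mostly from ancient exons, and young ones show weaker contrast, so its value for variant-created exons needs checking against your RNA results. Test those with positive enhancer and negative silencer scores first, and keep the weak scorers in the queue.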